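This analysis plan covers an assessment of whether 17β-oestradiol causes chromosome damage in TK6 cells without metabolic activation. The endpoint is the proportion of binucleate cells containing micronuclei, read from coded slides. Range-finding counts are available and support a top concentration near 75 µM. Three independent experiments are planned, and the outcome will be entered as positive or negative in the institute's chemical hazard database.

Conventional testing ends treatment by about 24 hours, which can miss oestradiol even with sufficient cytotoxicity and a recovery period. Delayed cells may need to divide while still exposed. We will therefore analyse 4-, 23- and 48-hour exposures, each followed by washout and 23 hours in cytochalasin B, against time-matched controls. A significant, concentration-related rise beyond historical limits at acceptable toxicity will count even at 48 hours alone. A negative entry requires every arm to be valid and negative. Because the longest exposure is nonstandard and thinly supported, arms will be reported separately.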